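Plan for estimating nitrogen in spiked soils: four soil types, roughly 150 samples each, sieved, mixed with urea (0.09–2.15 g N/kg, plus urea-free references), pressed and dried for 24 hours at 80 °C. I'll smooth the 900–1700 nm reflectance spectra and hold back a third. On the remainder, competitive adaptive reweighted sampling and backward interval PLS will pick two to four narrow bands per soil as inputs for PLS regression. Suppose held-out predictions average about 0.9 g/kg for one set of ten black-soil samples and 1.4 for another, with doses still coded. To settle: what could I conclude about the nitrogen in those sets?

If I follow a urea molecule into this soil, its vulnerable period comes early. Wherever there is moisture, it dissolves and can meet urease, which stays active while the sample is mixed, pressed and warmed. Some urea will become ammonium, and some of that may leave as ammonia. As the oven removes the water, hydrolysis largely stops. Dry urea at 80 °C is well below its melting point of about 133 °C and decomposes very slowly, so the survivors should reach the spectrometer with their N–H bonds intact.

Could that early loss change my reading? At a rough rate of tens of milligrams of nitrogen per kilogram per hour, a few damp hours could noticeably deplete the lowest doses, but should leave most of a dose near 1 g/kg. The calibration samples go through the same treatment, so reproducible losses are absorbed into the relationship between spectrum and dose. To create or erase a 0.5 g/kg gap, the two sets would need very different waits or drying conditions, and nothing here suggests that.

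I also wonder whether two to four bands can distinguish the surviving urea from its surroundings. Its N–H overtones lie around 1460–1520 nm, near water absorption, and black soil reflects weakly. However, drying, sieving and fitting each soil separately remove much of the background variation, and neighbouring wavelengths are largely redundant. Even a rough prediction error of 0.2–0.3 g/kg per sample would leave these ten-sample means distinguishable. Both are also well inside the calibration range.

I would conclude that the second set very probably received more urea nitrogen, by about 0.5 g/kg, with average doses near 0.9 and 1.4 g/kg. Decoding will show how close those estimates are, since regression may pull them somewhat towards the middle. Assuming I calibrate against dose, they describe nitrogen added, rather than total soil nitrogen or the exact amount retained after drying.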